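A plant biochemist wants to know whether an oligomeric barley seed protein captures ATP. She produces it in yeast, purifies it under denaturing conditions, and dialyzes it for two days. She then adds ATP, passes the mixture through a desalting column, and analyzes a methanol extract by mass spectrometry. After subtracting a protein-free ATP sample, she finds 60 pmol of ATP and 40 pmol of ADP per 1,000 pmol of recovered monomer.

**1. Do these values show that the protein captured the added ATP?**

They do not yet show it. Yeast contains both nucleotides, and a protein can hold some through denaturation and long dialysis. Anything that arrives with the protein is absent from a protein-free sample. How often this happens is poorly known, so she must test her own batch.

**2. What should she measure next?**

She should extract protein that was never offered ATP, after the same incubation and desalting, and process plain buffer beside it. For each nucleotide, she subtracts the buffer amount and divides by the monomer recovered in that control. Subtracting this baseline from her original occupancy gives the net gain. All three values belong in her report.

**3. Suppose the baselines were 0.02 ATP and 0.04 ADP per monomer. What would follow?**

The ATP gain would be 0.06 − 0.02 = 0.04, supporting capture if it exceeded replicate uncertainty. The ADP gain would be zero, so that peak would offer no evidence of hydrolysis. Testing turnover would require time courses of unseparated reactions.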